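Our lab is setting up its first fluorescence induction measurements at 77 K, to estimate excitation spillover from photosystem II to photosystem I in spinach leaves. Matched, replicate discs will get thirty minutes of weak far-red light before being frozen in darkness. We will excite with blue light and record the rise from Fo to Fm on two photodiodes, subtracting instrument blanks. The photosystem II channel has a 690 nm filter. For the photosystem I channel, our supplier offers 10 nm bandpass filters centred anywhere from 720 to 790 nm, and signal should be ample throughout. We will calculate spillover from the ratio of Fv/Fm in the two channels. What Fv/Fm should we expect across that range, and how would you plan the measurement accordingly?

If every filter from 720 to 790 nm saw only photosystem I, Fv/Fm would be roughly constant across them. Its own fluorescence is nearly invariant, and the variable part would come from photosystem II by spillover. But a filter selects wavelengths, so I have to ask what else emits there.

From known spectra, photosystem II peaks near 685 and 695 nm at 77 K and has a vibrational tail extending far into the red. That light carries the full photosystem II variability and would masquerade as spillover. Instrument blanks cannot remove it. At 720 nm, photosystem I is still climbing towards its peak near 735 nm, so contamination should be substantial.

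Would the longest filter escape it? Only if the photosystem II tail falls faster than photosystem I emission. Once the strong photosystem I band has dropped away, I am comparing two tails, and the contaminating share may rise again. Ample signal does not improve that share. I therefore expect a shallow U, with Fv/Fm high at 720 nm, lowest somewhere around 740 to 765 nm, and probably rising towards 790 nm. I am confident of the initial fall, less so of the upturn.

The size matters. Taking illustrative values of 0.8 for photosystem II and 0.25 for pure photosystem I, a tenth of Fm coming from photosystem II gives about 0.30, inflating spillover by a fifth.

Could other steps dominate? Far-red light favours state 1, but does so for all discs alike. Reabsorption makes 690 nm report shallower chloroplasts, though simple attenuation cancels in Fv/Fm and blue excitation keeps both signals fairly near the surface. The exciting light also closes centres essentially irreversibly at this temperature, so each filter needs fresh discs.

I would first compare matched discs at 10 nm steps across the range, keeping 690 nm as the simultaneous reference. Then I would adopt the filter giving the lowest Fv/Fm ratio, probably near 750 to 760 nm, and report the resulting spillover as a likely upper estimate.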